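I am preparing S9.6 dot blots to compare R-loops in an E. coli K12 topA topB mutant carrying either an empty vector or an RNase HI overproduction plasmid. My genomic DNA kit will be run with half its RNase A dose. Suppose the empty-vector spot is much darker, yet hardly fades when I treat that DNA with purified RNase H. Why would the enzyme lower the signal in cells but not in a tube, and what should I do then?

That pattern arises when double-stranded or folded RNA survives the reduced RNase A treatment. S9.6 binds it, RNase H spares it, and RNase III removes it. This mutant gives particularly heavy RNA background unless it overproduces RNase HI, so the plasmid can lighten a spot that is not all hybrid.

Why the strains differ is unresolved. R-loops might generate structured rRNA fragments, or sick cells might simply carry more ordinary RNA into the preparation. Neither idea has been tested, and showing that your signal yields to RNase III would not choose between them.

Your next move is the same either way. Confirm that your RNase H erases a known hybrid. Then follow this recommended recipe, which has yet to be compared with others. For each strain, place two 300 ng aliquots in RNase III buffer with 2 U of RNase III apiece, and give one 0.8 μg of RNase HI. After 3 hours at 37°C, phenol/chloroform-extract, ethanol-precipitate and spot equal amounts on one membrane. Compare the strains using only what the added RNase HI takes away.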